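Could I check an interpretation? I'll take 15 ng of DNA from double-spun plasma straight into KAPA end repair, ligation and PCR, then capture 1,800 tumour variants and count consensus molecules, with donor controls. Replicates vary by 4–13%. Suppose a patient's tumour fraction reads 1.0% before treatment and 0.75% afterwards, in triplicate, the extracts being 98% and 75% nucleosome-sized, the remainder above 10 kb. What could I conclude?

You could conclude that the tumour fraction of the cell-free DNA fell by about a quarter, convincingly if your replicates are near 4% variation, but only marginally if they are near 13%.

My first thought is white-cell DNA, because the long material in the second extract suggests lysis, and diluting 1.0% by 75/98 gives almost exactly your result. But to dilute the tumour molecules, that DNA has to be sequenced. You go straight into end repair without fragmentation, so it stays above 10 kb. Such pieces offer very few ends for their mass, and any that acquire adapters are far too long for the library PCR. They contribute essentially nothing to either the mutant or the total count. Lysis would also have had to supply a lot of short DNA, and your size profile gives no sign of a degradation smear.

What the long DNA does cost you is usable input, roughly 11 ng against 14.7 ng. That is still about 3,400 genome copies, and across 1,800 sites you should recover thousands of mutant molecules, so counting noise barely changes.

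That leaves replicate precision. With triplicates, the standard error on the ratio is roughly 3–11%, putting your drop about three to nine standard errors from no change. I would report a 25% relative fall in tumour fraction, with a confidence interval calculated from this patient's own replicates.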